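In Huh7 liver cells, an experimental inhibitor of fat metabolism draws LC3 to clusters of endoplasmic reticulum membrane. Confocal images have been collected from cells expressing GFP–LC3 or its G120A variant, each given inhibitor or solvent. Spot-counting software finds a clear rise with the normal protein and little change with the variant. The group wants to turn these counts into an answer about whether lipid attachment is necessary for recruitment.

Each count comes from two sources, background spots and sites where treatment has concentrated enough reporter to detect. Subtraction estimates the second:

Induction = mean treated puncta per cell − mean vehicle puncta per cell.

Induction reflects only fluorescent LC3, however. These cells also make untagged, lipidated LC3, and a site filled by it looks empty. G120A induction could thus be near zero either because lipid is essential or because the endogenous protein is preferred. Neither replication nor matched expression distinguishes these cases. Their predictions diverge when no LC3 can be lipidated, which gives the design.

1. Obtain ATG5-knockout Huh7 cells and their parental line. Confirm by immunoblot that knockouts lack LC3-II even after chloroquine.
2. Introduce each reporter separately into each line.
3. Give these four combinations vehicle, inhibitor, or two hours of starvation, making twelve groups. Starvation should induce puncta only with normal GFP–LC3 in parental cells.
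4. Calculate induction against each combination's own vehicle. Knockouts accumulate p62, which can gather unlipidated LC3 into aggregates and raise the background.

The knockout values decide the question. If both reporters respond there, lipidation is dispensable, whatever G120A did in parental cells. If only the normal reporter in parental cells responds, a requirement is supported, provided knockouts still form the membrane clusters. If only the normal reporter responds in knockouts, look for residual or ATG5-independent lipidation.

Because a spot need not be a membrane, check overlap with a reticulum marker. Then extract with saponin and blot the retained material for endogenous LC3, using calnexin as the loading control. Inhibitor-dependent retention of LC3-I, without LC3-II in knockouts, supports lipid-independent association. Retention in parental cells too argues against a knockout artifact.

Evidence for this masking is narrow, competition is an untested explanation, and its frequency with chemicals is unknown. The knockouts may well confirm true dependence.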